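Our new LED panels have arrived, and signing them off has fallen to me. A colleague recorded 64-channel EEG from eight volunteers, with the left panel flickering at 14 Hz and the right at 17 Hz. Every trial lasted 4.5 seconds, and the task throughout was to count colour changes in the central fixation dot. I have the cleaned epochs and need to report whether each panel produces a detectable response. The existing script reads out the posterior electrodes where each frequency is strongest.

Is there any reason to distrust the strongest electrodes here? There would be if I were comparing a panel when attended and ignored. That difference can appear ipsilaterally despite a contralateral response peak, and finding it calls for a cluster test over the scalp. But these volunteers attended to the central dot on every trial, and I only have to show that the responses exist. Peak electrodes suit that job, so I'll keep the script.

I'll drop the first half second, detrend the remaining four seconds, and take the Fourier transform. Both frequencies complete whole cycles in that window. Evoked power is |mean(F)|², with F being the complex coefficients across trials.

I expect the 14 Hz peak over the right posterior scalp and the 17 Hz peak over the left. I'll choose the channels from odd trials and measure them on even trials, so a lucky noise peak cannot pass for a signal. If each tag stands clearly above its neighbouring frequency bins, I'll attach the spectra and sign off the panels.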